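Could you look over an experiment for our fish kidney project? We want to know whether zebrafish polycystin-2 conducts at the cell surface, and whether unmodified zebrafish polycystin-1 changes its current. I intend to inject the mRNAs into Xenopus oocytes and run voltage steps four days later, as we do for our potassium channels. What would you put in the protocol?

Above all, add a recording on day 7. The wild-type polycystin-2 normally studied in shaken Xenopus oocytes gives nothing detectable at days 3–5 but conducts after a week. Your fish protein may share that delay, so flat traces on day 4 wouldn't show that it is inactive.

Start with 90 ng of wild-type mRNA per oocyte, with and without polycystin-1, and shake continuously. Include spares, water-injected controls and a 1:1 co-injection with a dominant-negative pore mutant. The established one is D643K, so check that its fish counterpart works. Attribute current to your channel when it exceeds same-age water controls and the pore mutant suppresses it.

Don't save time by copying the activating F604P mutation. Polycystin-1 reduces that mutant's inward current while roughly doubling wild-type current, probably because of the mutation, though the doses differ too. Those effects are known for polycystin-1 with an engineered immunoglobulin kappa signal peptide, so they need checking with your unmodified protein.

Keep the wild-type channel, and make day 7 your main recording day.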